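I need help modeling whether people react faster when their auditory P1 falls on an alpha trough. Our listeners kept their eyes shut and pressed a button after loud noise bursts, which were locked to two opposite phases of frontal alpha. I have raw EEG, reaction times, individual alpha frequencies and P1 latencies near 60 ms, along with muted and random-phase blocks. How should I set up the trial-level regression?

Most people would start by regressing reaction time on Hilbert phase from zero-phase-filtered EEG. That predictor can be contaminated by activity after P1. Conditions that begin opposite may end up only a few tens of degrees apart, probably through backward leakage, so an apparent phase effect could reflect evoked amplitude. Accurate onsets are no safeguard, and don't discard the shifted trials as mistargeted.

Build the predictor with the endpoint-corrected Hilbert transform instead. End each raw epoch at that listener's P1 and Fourier transform it. Cancel the negative frequencies, double the positive ones, and apply the complex response of a causal band-pass covering 0.75 to 1.25 times their alpha frequency. Invert, and call the final angle φ.

Confirm that the condition means are roughly opposite. Then fit RT ~ cos φ + sin φ with listener random effects, testing both terms jointly.

Since φ lags, any effect concerns where prestimulus alpha was headed. Real resetting remains possible, but you can check whether leakage suffices by superimposing the mean random-phase response on muted trials and running both pipelines.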